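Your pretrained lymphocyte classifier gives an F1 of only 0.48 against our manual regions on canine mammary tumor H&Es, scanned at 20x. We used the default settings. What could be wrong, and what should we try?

My best bet is a mismatch in image scale or scoring, followed by poor transfer to canine tissue. Overlay the predictions on a few slides and calculate precision and recall separately, then work through these in order.

1. Check the resolution. A 20x scan is usually about 0.5 microns per pixel, and a model expecting 0.25 will see nuclei at half their expected diameter. Widespread misses suggest this. Compare your slide metadata with the model's training resolution and resample to match.

2. Make the scoring comparable. Drawn regions include space between cells and omit scattered lymphocytes, sometimes even whole infiltrates, so correct detections can score badly. If the overlay looks right, convert detections to density in tiles of 50 to 100 microns and score only fully reviewed areas. If dense detections fall outside the outlines, have a pathologist grade those tiles blind, shuffled with outlined and random tiles, before counting them as errors.

3. Tune the threshold. High precision with low recall suggests the default is too strict, and the reverse suggests it is too loose, provided the outlines are complete. Sweep from 0.1 to 0.9 on a few cases and evaluate on different dogs.

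4. Look for stain differences. If performance varies by batch or drops on pale slides, try Macenko or Reinhard normalization to a reference resembling the training images.

5. Inspect the errors for tissue confusion. A model trained on human tissue may mistake small, dark myoepithelial nuclei or apoptotic debris for lymphocytes. Mask necrosis, cartilage and bone, and compare simple carcinomas with complex and mixed tumors. Also check whether your regions include plasma cells that the model excludes.

If errors persist, fine-tune on a few thousand labeled nuclei from 10 to 20 dogs, including the confusing cell types, and keep the test dogs separate. If retraining isn't practical, StarDist segmentation with an object classifier trained in QuPath is a good fallback.

Before investing in more labels, have a second person annotate a handful of the same fields. Their F1 against your original regions gives you a realistic target.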